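Dear student,

When a model leaves something out, its adjustable numbers make up the difference. Consider a strongly favoured mutant spreading through a continuous culture. A model with discrete generations can trace its rise closely while overestimating severalfold how often it arises. That rate soaks up errors in timing, although nobody knows which omitted process matters most.

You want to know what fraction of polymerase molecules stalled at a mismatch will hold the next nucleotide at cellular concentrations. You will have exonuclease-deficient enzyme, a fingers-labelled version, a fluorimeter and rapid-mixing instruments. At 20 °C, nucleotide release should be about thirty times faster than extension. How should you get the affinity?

Such fast release invites you to assume one equilibrated binding site and read its affinity from rates. That scheme would be your discrete generations, and the midpoint your mutation rate, collecting whatever the scheme omits. If rates keep climbing after the site fills, you will calculate too little occupancy.

Even with slow chemistry and a clean hyperbola, the midpoint can be roughly four to thirteen times the net Kd, possibly because a second, weakly bound nucleotide speeds incorporation. The evidence is narrow, so measure your own case. Titrate the labelled enzyme on excess dideoxy-terminated DNA, starting far below the kinetic midpoint and correcting for dilution and inner-filter absorption. Then collect stopped-flow and quench data with the normal primer, fit everything together, and calculate occupancy from a model that explains both binding and product formation.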